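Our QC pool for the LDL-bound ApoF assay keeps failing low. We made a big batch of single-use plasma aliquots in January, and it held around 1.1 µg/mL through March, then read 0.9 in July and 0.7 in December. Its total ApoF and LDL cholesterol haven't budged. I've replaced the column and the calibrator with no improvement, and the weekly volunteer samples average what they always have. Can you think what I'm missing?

The pool itself is most likely changing in the freezer. Even at −80 °C, ApoF comes off LDL over months and elutes as a new peak near 96 kDa. That would leave total ApoF and LDL cholesterol intact while the bound amount falls. Single-use aliquots prevent repeated thawing, but they still age. Your steady volunteer average, and the lack of improvement with a new column and calibrator, suggest the assay is fine.

To check, run one QC aliquot beside a fresh plasma and measure ApoF across the whole profile, from the void to beyond albumin. Compare with an early QC profile if you have one. Only the aged aliquot should have the 96 kDa peak. Add the ApoF in that peak to the amount in the LDL peak and divide by the plasma volume loaded, excluding the 470 kDa HDL pool, which appears stable. A result near 1.1 µg/mL would account for your drift. ApoF and apoB together in the void would mean aggregation, though that is unlikely if cholesterol in the LDL peak is unchanged. Look at the freezer log as well, since storage at −20 °C or repeated warming near the door could speed up either process.

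I would retire this pool for the LDL-only measurement rather than reset its target, because it will probably keep drifting. It can still serve for total ApoF and cholesterol, and possibly for the two-peak sum if that proves steady. To control the immunoassay, freeze aliquots of already isolated LDL fractions at −80 °C, where any ApoF that dissociates stays in the tube, and verify that they read steadily. To control the separation, track LDL elution volume and cholesterol or apoB recovery, along with your fresh volunteer average.

If you need a control for the whole procedure, use fresh draws from a few regular donors. Alternatively, try a new pool with 10% sucrose at −80 °C, checking it before freezing and then monthly. Until you have those data, give plasma pools about two months, roughly as long as this one held, and overlap each batch with the next.

The same drift could affect any stored study samples, so check how long they were frozen before fractionation, and run future ones fresh or briefly frozen. For older samples, report the two-peak sum as a reconstruction and match storage times between groups. I wouldn't correct old results from this pool's decline, as donors may differ. Fresh-sample runs rejected solely on this QC are worth reviewing, since they were probably valid.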